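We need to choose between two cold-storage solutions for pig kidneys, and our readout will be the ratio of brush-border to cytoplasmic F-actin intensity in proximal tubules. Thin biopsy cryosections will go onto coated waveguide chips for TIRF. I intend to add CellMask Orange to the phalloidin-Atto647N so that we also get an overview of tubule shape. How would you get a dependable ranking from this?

Leave CellMask out of the sections you measure. On waveguides, pairing it with phalloidin creates intense spots of actin label, which could distort either half of your ratio. Phalloidin alone doesn't produce them, whereas substituting Atto565 in the mixture still would. The size of the bias is unknown, so rank the solutions using phalloidin-only sections, after checking that the surrounding chip is spot-free.

For tubule shape, stain the next section with CellMask on another chip. Before capturing it, run light through the waveguide until the haze from chip-bound dye stops fading.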